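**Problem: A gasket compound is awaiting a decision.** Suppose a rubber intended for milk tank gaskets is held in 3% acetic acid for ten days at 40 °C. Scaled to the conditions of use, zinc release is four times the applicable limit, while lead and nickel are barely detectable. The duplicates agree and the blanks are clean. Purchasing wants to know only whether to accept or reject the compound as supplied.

**Action:** Reject the compound.

Low lead and nickel readings in acid can mislead when they are used to clear an elastomer for dairy or alcoholic foods, because some formulations release far more of these metals into 50% ethanol. Clearance therefore rests on each element's higher result from the two liquids.

Here, however, zinc already fails. Its higher result could never be less than the acid value, so no ethanol measurement could rescue the compound. Order no further tests, and send purchasing the zinc result as the grounds for rejection.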